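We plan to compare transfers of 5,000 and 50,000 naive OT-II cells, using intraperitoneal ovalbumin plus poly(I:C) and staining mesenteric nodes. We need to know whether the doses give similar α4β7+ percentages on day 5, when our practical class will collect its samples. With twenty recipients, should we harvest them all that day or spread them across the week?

Most people would worry that a small transfer leaves too few donors in blood, but you are staining nodes.

A lone endpoint also risks overlooking something that finishes early. Zebrafish given a DNA label only after prolonged hair cell damage can seem to regenerate without division, probably because the copying preceded the label. Your system has its own early event: for unknown reasons, and contrary to the competition argument, larger transfers raise the α4β7+ fraction on day 3, with the difference disappearing by day 5.

Missing that would matter if you were drawing conclusions about the earlier response. You need only the day 5 percentages, and measuring them directly answers your question whatever came before.

Harvest all twenty on day 5, ten per dose, after identical immunization. Report the difference with its confidence interval, and expect it to lie near zero.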